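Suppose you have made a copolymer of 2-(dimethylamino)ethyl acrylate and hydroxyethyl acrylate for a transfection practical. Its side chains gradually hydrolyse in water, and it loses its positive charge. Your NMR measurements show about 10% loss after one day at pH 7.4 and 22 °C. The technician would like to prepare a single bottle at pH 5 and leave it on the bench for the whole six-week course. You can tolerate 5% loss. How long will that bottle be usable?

Expect about three days. Scaling tenfold per pH unit promises 250-fold protection, but this polymer's hydrolysis does not track bulk hydroxide. At pH 5 it slows only six- or sevenfold during the fast first day or so, and roughly twentyfold afterwards. So use the initial rate at the storage pH, about 0.016 per day. Your conservative limit is −ln(0.95)/0.016, assuming nothing has hydrolysed beforehand. That rate is only a starting estimate. To claim longer, follow your own bottle by NMR, sampling closely on day one, and fit the early and late rates separately.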